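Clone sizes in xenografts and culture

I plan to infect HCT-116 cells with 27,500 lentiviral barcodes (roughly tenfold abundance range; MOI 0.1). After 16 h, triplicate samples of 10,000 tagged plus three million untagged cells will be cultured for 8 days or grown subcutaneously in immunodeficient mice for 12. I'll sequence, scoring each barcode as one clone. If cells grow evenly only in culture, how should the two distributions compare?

The first question is whether unequal library abundance could masquerade as unequal growth. Each sample draws 10,000 founders from 27,500 barcodes, an average of about 0.36 founders per barcode. With a tenfold abundance range, the commonest barcodes would average roughly one founder and the rarest roughly 0.1. Abundance therefore mainly determines whether a barcode appears at all, and a tenfold range in the library does not become a tenfold range in clone size.

As a rough estimate, about 8,000 distinct barcodes will be present, of which about a fifth will mark more than one founder, usually two and occasionally three or more. Scoring each as one clone slightly undercounts clones and adds a modest upper shoulder. It cannot produce barcodes tens or hundreds of times the typical size, and it affects both arms alike at the outset.

The arms also differ in handling. The culture will need expanding or splitting, and only part of the DNA from either arm may be amplified. Sampling would distort the comparison if it left just a few copies per clone. Since tagged cells are only about 0.3% of the population, a few million cell equivalents would be too few, whereas roughly 30 million, or about 200 µg of DNA, gives around ten copies per founder. Homogenizing whole tumours and using ample, matched DNA inputs keeps this noise modest.

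If growth is even only in culture, the cultures should give a fairly narrow, single-peaked distribution containing most of the expected barcodes, with a small shoulder from shared labels. The xenografts should give a much broader, skewed distribution, with many small or undetected clones and a minority holding a disproportionate share of reads. Compared as read fractions, that contrast would reflect unequal survival and expansion in the mouse, and starting abundance would not explain it.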